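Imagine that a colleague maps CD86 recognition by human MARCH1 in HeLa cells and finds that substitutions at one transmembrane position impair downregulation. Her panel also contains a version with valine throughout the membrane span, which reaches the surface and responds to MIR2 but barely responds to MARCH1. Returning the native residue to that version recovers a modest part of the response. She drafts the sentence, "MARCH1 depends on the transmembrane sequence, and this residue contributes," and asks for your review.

The all-valine construct resists MARCH1 despite reaching the surface and responding to another ligase. That supports her reading. Point mutants overstate a requirement when a featureless segment remains susceptible, and her panel already excludes that outcome.

Restoring the native residue also restores some downregulation, which directly supports its contribution. A modest recovery is reasonable for one important residue on its own, and she does not claim that it explains everything. No further control is needed. Approve the sentence as written.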